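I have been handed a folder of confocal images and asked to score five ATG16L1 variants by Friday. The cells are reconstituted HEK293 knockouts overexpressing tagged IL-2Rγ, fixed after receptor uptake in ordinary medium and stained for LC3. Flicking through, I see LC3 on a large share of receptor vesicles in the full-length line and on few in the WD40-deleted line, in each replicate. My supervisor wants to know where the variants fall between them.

Before counting, I should ask whether a fixed image can capture this event. Visible overlap is roughly arrival rate times residence time, so a receptor that passes quickly through LC3 compartments can look negative in every genotype. That is probably what happens with IL-10RB, for which I would pretreat with bafilomycin A1.

These IL-2Rγ images already have plenty of overlap in full-length cells, and the deletion is consistently lower. There is no hidden signal to rescue. Adding the drug would only pile up ordinary autophagosomes and cost me a new experiment, so I will analyse the folder as it stands.

I will code the filenames, apply one set of thresholds and divide LC3-positive receptor vesicles by all receptor vesicles in each cell. Total vesicle counts get their own column, since uptake might differ too. Shifting one channel will tell me how much overlap is chance. Then I will calculate (variant − deletion)/(full-length − deletion) within each replicate and report the spread, treating variants with overlapping scores as unresolved.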